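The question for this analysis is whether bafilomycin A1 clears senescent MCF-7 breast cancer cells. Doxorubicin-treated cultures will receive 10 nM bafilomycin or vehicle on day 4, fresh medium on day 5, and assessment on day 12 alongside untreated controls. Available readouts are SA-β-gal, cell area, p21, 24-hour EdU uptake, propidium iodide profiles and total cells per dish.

SA-β-gal will be excluded from the endpoint, because bafilomycin can nearly erase staining a week after washout and so mimic clearance. We will count EdU-negative cells whose area and p21 both exceed the untreated 95th percentile. DNA content above 4C will serve as a supporting proxy. Each fraction will also be multiplied by the total count to give cells per dish. Since evidence beyond one colon line is thin, we will check our score against SA-β-gal in the doxorubicin-only arm. A fall confined to the stain will be treated as suspected interference.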